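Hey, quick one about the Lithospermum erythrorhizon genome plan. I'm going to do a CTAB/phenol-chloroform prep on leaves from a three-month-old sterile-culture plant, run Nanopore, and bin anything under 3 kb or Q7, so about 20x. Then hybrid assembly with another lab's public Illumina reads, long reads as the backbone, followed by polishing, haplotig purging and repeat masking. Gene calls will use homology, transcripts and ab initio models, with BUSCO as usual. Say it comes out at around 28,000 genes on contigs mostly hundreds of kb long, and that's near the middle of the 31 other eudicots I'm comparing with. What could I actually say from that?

Let's start with whether all those genes belong to the plant. To move us noticeably among the eudicots, we'd need thousands of foreign genes, meaning a whole bacterial or fungal genome. Sterile-culture leaves make that unlikely, and trace reagent DNA won't assemble at useful depth. Contaminants found only in the Illumina reads have no long-read backbone to join. A routine screen of GC, coverage and taxonomy should catch any hidden endophyte.

Next, what does the handling do to this material? CTAB can carry polysaccharides along, oxidised phenolics and leftover phenol can damage DNA or hurt pore yield, and tubes and pipetting lose or shear long molecules. Shikonin is mainly a root product, so leaves largely spare us that. These effects cost yield and length, and we're counting our 20x after filtering. The 3 kb cutoff discards reads without targeting short genes, while Q7 admits noisy reads that make polishing important.

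That brings us to the borrowed reads, which come from a different plant. Ordinary variation within the species would change some bases and complicate purging, but barely shift the total. A mislabelled relative would matter more, since polishing would write its sequence into ours. We have no particular reason to suspect that, but let's check provenance and compare the reads with our Nanopore consensus before combining them.

So, given good BUSCO completeness, we can say we have a useful draft with about 28,000 predicted protein-coding genes, an ordinary number for our comparison set. Contigs of hundreds of kb will hold most genes intact, supporting gene-family and local synteny work. The count remains approximate because purging, masking and annotation methods all move it. It doesn't rule out ancient genome duplication or expansion of particular families, and we'd check read depth before trusting copy numbers among near-identical paralogues.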